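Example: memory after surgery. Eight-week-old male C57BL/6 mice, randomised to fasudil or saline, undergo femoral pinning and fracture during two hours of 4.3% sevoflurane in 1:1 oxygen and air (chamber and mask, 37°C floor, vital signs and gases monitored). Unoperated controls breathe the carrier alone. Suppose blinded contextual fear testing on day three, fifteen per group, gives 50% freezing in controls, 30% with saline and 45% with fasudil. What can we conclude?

Sevoflurane at 4.3% is a fairly deep anaesthetic and depresses breathing, so oxygen shortage or carbon dioxide retention deserves consideration. To impair memory three days later, either would need to be substantial and sustained. The carrier contains about 60% oxygen, which gives a wide margin against hypoxaemia, and the animals are warmed and monitored. Some carbon dioxide retention is likely, but it clears soon after waking, and severe respiratory depression should be noticed. Both operated groups also receive the same exposure, so this is an unlikely explanation for the pattern.

A second concern is that freezing measures immobility. A painful leg would tend to raise the score, however, whereas the operated saline mice freeze less, so lameness would more readily hide this deficit than create it. Fasudil could mimic rescue if it made the mice sluggish, for instance by lowering blood pressure, but it would have to add fifteen percentage points of immobility. That is unlikely unless dosing comes shortly before testing, and it would show up as freezing in a neutral context.

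Provided the differences are statistically supported, the reasonable conclusion is that surgery under sevoflurane impairs contextual fear memory on day three and that fasudil prevents much of the impairment, recovering 15 of the 20 points lost. The deficit belongs to surgery and anaesthesia together, since the controls received neither. The behavioural result does not establish whether fasudil acts within the brain or on the peripheral response to injury.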